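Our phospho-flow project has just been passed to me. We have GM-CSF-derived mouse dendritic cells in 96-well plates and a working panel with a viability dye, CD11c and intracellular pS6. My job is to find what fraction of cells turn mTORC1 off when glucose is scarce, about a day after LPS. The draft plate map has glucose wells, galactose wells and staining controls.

I need wells with reduced glucose and no substitute sugar. Galactose lets these cells respire enough to leave AMPK off and mTORC1 running, so the cytometer could count almost no responders. After 8 hours of LPS in normal medium, I will wash into 10, 2, 1 or 0 mM glucose with dialysed serum, then stain about 20 hours later. Wells given 20 nM rapamycin will set my pS6-low gate among live cells. I will take the responding fraction from the glucose series and confirm AMPK activation with a parallel pACC blot.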